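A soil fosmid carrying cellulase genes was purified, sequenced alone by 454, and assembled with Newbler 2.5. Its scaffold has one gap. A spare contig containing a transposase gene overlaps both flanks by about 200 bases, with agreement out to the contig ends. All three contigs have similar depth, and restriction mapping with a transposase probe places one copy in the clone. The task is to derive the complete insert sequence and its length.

Start from where the reads originated. A contig can end in the wrong locus's sequence when reads from several copies of a repeat collapse together and the consensus continues into one copy's flank. At the remaining copies, true overlaps have a disagreeing tip that must be tolerated and then trimmed.

That requires at least two copies in the sequenced DNA. This fosmid was sequenced alone and holds one, consistent with a depth ratio near one. Any other copies in the donor organism contributed no reads. Both ends of the bridging contig therefore belong to this site, and the standard end-to-end merge is correct.

Let the left contig, bridge and right contig have lengths L, B and R, with overlaps a and b. Each overlap describes the same bases twice, so the merged length is L + B + R − a − b. The sequence added between the flanks has length B − a − b.

Orient the three contigs and merge them without tip trimming. Then remap the reads across both joins and compare the insert, excluding vector, with the restriction map.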